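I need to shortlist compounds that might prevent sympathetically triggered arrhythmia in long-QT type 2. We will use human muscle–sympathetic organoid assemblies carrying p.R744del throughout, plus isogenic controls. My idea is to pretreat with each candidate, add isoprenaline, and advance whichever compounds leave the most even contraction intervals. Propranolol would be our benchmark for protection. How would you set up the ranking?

First secure a trigger that produces something to prevent. These assemblies remain regular under isoprenaline, so an inactive compound could look protective. They do become irregular with nicotine under atropine.

Before screening, test mutant and control assemblies with 30 µM nicotine under 100 nM atropine, and with 1 µM isoprenaline in separate runs. Score the change from baseline in the standard deviation of contraction intervals, checking traces for extra beats. Confirm that the nicotine challenge speeds innervated controls and that propranolol reverses the acceleration. Grow spares, because roughly 30% will not respond.

Run the nicotine challenge on mutant muscle lacking neurons as well, since a direct drug effect remains possible. Judge each tissue against its own baseline, as some are already irregular.

Don't treat propranolol as proven protection. At 1 µM it slows these tissues without preventing the irregularity, so slowing alone should earn no candidate credit.

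If only innervated mutants given nicotine turn irregular, screen in that condition and rank compounds by how far they reduce irregularity relative to vehicle.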